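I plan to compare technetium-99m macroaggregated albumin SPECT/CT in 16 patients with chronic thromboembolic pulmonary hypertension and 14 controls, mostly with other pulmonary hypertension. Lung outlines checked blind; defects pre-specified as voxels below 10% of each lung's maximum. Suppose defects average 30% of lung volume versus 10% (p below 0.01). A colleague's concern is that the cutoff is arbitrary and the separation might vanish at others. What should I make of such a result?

Suppose we reached the wrong conclusion despite good outlines and a pre-specified cutoff. Working backwards, the step neither safeguard checks is the lung maximum. A hot spot from clumped albumin would raise the threshold and turn perfused tissue into apparent defect. To create a 20-point gap, though, such spots would have to be large and concentrated in the thromboembolic group. With the same injection procedure that is unlikely, and we would see them on the images.

Now we take your colleague's concern. Pre-specification rules out choosing a flattering cutoff, but could nearby values erase the difference? We can picture each group's cumulative distribution of voxel intensities. For the curves to meet by 15 or 20%, controls would need an extra fifth of their lung volume sitting just above our threshold. Other forms of pulmonary hypertension can give mottled perfusion, but seldom that much nearly unperfused lung, whereas thromboembolic obstruction produces large, deeply cold segments. We therefore expect both fractions to move with the cutoff while the ordering persists over a useful range. They must converge at the extremes, which says nothing against the result.

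We should read this as good evidence that the thromboembolic group has more severely underperfused lung. The values of 30% and 10% belong to this definition, and the control value probably includes some edge blur and breathing mismatch. Keep 10% as the primary analysis and show a secondary sweep from about 5 to 30%, which will most likely preserve the separation.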